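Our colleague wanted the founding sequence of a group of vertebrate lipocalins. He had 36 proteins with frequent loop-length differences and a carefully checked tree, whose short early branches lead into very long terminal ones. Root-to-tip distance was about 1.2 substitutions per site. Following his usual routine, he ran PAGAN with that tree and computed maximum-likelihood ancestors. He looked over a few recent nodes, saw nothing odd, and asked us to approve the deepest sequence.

Most people would likewise begin by handing their best tree to a phylogeny-aware aligner. With this much divergence, frequent indels and a nearly star-shaped history, however, even the true guide tree can worsen PAGAN's root while improving its other nodes. Clustal Omega shares this unexplained behaviour. His inspection of recent ancestors therefore cannot vouch for the deepest one.

We recommend realigning with MAFFT L-INS-i (`--localpair --maxiterate 1000`), the stronger choice for a single-domain root. PRANK should provide a second opinion and should receive his tree, since it gains at all depths. Any PAGAN rerun should use the program's own guide.

He should keep every column and perform marginal reconstruction, with likelihood-based indels, on his checked tree. Conflicting positions should be reported as unresolved. A conspicuously long root deserves distrust, because splitting homologous residues across columns seems to cost more than merging unrelated ones.

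This ranking comes from simulated proteins and may differ for lipocalins. Simulating on his own tree and comparing recovered roots with the known one would test it.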